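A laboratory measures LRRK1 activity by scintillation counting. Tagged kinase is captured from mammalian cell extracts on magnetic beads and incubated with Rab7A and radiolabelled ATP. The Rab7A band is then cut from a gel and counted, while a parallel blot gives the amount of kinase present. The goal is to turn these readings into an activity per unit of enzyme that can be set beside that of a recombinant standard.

While the reaction is linear, counts above background follow C = s × t × E × a. Here s is counts per mole of ATP, t is time, E is captured enzyme and a is its specific activity. The obvious estimate is therefore a = C / (s × t × E).

However, the enzyme has passed through extraction. Write a = f × a₀, where a₀ is its original activity and f is the fraction surviving preparation. Dividing by E corrects for recovery but leaves f in the answer, whichever instrument detects the phosphate.

For LRRK1, 1% Triton X-100 leaves E normal while lowering f. The remedy must consequently come at lysis: use 0.3% CHAPS or 1% digitonin, followed by washes lacking Triton, to obtain activity nearer the recombinant standard.

The effect rests on little evidence, and its mechanism is unknown. Estimate it locally by dividing a from Triton by a from CHAPS for matched cells, so that a₀ cancels.

Cellular phospho-Rab7A signal depends instead on substrate extraction, which falls by about half in the milder detergents. Triton therefore remains suitable for that measurement.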